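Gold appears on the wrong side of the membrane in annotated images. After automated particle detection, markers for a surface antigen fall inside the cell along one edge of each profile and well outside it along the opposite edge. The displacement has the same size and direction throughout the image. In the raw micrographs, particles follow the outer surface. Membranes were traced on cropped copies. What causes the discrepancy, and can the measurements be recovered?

The particles and membrane traces almost certainly have different coordinate origins: detection used the full micrograph, while tracing used the crop. That shifts every marker equally, putting it inside the cell on one edge and outside on the other. The measurements should be fully recoverable without retracing.

1. Find each crop's top left corner in the original, using the saved selection or script. If neither exists, template matching will locate an unscaled crop exactly.
2. Working on copies, add that x and y offset to every trace coordinate. Make sure both datasets are in pixels first, since some programs export calibrated units.
3. Overlay the traces and markers on the raw image and check the center and corners. An error that grows across the field means there is also a scale mismatch. If the markers miss the gold itself, check the detector's export for a padding offset.
4. Recalculate distances, side assignments and densities, excluding particles outside the traced region. Start from the unfiltered detections, because any distance cutoff will have discarded the wrong particles.

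Repeat this for each image, including those that look fine, as offsets may differ and small ones are easily missed. Avoid sliding traces until the gold sits outside, which builds the expected answer into the result. If a crop cannot be matched, retrace on the original.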